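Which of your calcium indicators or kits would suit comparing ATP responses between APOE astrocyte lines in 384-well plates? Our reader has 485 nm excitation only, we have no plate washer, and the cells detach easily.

I don't sell reagents myself, but I'd choose a no-wash green kit with an extracellular quencher, such as FLIPR Calcium 6 from Molecular Devices or Fluo-4 Direct from Thermo Fisher. Both work at 485 nm excitation with emission near 525 nm, and go straight onto the medium, so you never aspirate. I'd try Calcium 6 first, as it often works without probenecid, which can interfere with purinergic signalling.

Cal-520 AM or Calbryte 520 AM are good alternatives if a quencher affects your cells, though background will be higher without washing. Fura-2 won't work on your reader.

Keep 10% FBS in the wells, from one lot. In immortalized astrocytes, even minutes without serum or its lipoproteins can raise APOE3 peaks to APOE4 levels and hide the difference. This may not hold for your lines, so include some wells changed gently to serum-free medium in the pilot.

For the first plate:

1. Seed about 4,000 to 8,000 cells per well in 25 µL, in black, clear-bottom plates coated with poly-D-lysine. Mix the lines across the plate and fill the edge wells with buffer.

2. The next day, add 25 µL of loading solution, with serum matched to the wells, and incubate at 37°C, for two hours with Calcium 6 or about one with Fluo-4 Direct. Check the signal, as serum can weaken loading. Let the plate settle at the reading temperature.

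3. Read from the bottom about once a second. After 20 seconds of baseline, dispense 12.5 µL of 5x ATP slowly and record for another 90 seconds. A sudden drop in signal usually means that the cells have lifted, so reduce the speed or raise the tip.

4. Cover 0.03 to 300 µM ATP in quadruplicate, with buffer-only and 5 µM ionomycin wells for each line. Serum degrades ATP, so dilute it into matching medium just before dispensing. Serum also binds ionomycin, so you may need more.

Compare EC50 and maximum ΔF/F0, after subtracting cell-free blanks, over at least three independent platings. These dyes aren't ratiometric, so use the ionomycin response and a nuclear count to check that an apparent APOE effect isn't due to loading or cell number.

Before ordering, check that your reader can inject while reading, because the peak comes within seconds. If it can't, add ATP by hand to a few wells at a time on a fluorescence microscope.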